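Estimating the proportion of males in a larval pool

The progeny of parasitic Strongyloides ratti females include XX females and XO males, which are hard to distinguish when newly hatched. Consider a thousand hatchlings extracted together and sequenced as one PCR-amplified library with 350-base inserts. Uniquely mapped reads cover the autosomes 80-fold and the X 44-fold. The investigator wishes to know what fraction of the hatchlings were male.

Begin by establishing what females alone would give. Their X:autosome ratio, b, can be as low as about two-thirds in this species. The deficit is attributed to poor amplification of the X, which is roughly 20% GC against the autosomes' 22%. Unique mapping does not remove it, and it can make an entirely female sample appear mostly male.

Preferably, measure b in replicate known-female libraries matched for input, polymerase, cycles, platform and filters. Assuming equal DNA per larva, calculate m = 2(1 − R/b). Here the pool's ratio R is 0.55, so a baseline of 0.68 would mean 38% males, compared with 90% uncorrected.

Without controls, divide uniquely mappable sequence into 350-base windows and average autosomal depth within narrow GC bins. Predict each X window's depth from its bin, discarding bins with little autosomal data. Divide mean predicted X depth by mean autosomal depth to obtain b, and recalculate R on the same windows.

This model is unproven, and experience of the bias differs among laboratories. Check that R/b is steady across GC bins and X scaffolds. Estimates far outside 0–100% indicate failed calibration.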